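How much of a fitted answer was decided before fitting began?

People's memories of a dot's position drift toward certain parts of a picture. An analyst who presets the number of attracting points can undercount and misplace those regions, because the fit must merge neighbours to meet its quota. In general, adjustable quantities shift to make up for an imposed one, and the distortion passes for a result.

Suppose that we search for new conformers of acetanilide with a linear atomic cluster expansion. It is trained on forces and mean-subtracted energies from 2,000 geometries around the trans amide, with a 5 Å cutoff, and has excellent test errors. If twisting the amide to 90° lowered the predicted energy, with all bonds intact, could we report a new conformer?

The preset quantity here is the energy of separated atoms, and the interaction coefficients shift as the attracting points do. Because interactions vanish at separation, subtracting the mean sets free atoms level with the molecule. The fit then has no deep well to build, which probably leaves it less inclined to rise away from the data. Such models can predict a drop where a barrier belongs, so the supposed conformer may be an artefact. Test geometries near the trans form cannot settle it.

Unlike the number of attracting regions, our quantity can be calculated beforehand, and it matters even when nothing reacts. Compute isolated C, H, N and O in their ground spin states with the training settings. Fix the one-body terms to those values and refit energies and forces with no intercept, accepting slightly larger test errors. Then repeat the twist with both the new model and the reference method, and report a conformer only if the latter confirms a minimum.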